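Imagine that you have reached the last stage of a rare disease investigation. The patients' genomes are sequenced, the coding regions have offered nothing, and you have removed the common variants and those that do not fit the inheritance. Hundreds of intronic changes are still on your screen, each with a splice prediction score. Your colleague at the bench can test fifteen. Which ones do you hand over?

Give branchpoint variants their own shortlist and their own assay slots. They can wreck splicing yet score zero in SpliceAI, so even a generous cutoff loses some. Overlay your variants on experimental and predicted branchpoint maps, and keep substitutions and deletions hitting the site or the two bases upstream. Favor motif deletions and changes at the branchpoint or −2, particularly at an intron's only branchpoint. Save room, too, for new acceptor dinucleotides between the branchpoint and natural acceptor, even weak ones. Use SpliceAI for other defects, but never let it reorder these picks.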